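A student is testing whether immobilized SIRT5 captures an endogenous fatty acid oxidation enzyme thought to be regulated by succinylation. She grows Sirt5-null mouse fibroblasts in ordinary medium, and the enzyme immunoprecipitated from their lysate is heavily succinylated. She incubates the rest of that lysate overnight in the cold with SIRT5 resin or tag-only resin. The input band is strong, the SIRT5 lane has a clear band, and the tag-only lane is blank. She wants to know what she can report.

Question 1. When can cells grown in ordinary medium give a misleading result with a sirtuin bait?

Answer. They can mislead when their own deacylases have stripped the prey before harvest. An enzyme often holds its product more weakly than its substrate, so an abundant protein may escape capture. The remedy in that case is to inhibit deacylation in living cells, starting with 10 mM nicotinamide for 24 hours, and to run untreated cells alongside.

Question 2. Does she need to grow her cells again with an inhibitor?

Answer. She does not. Her fibroblasts lack SIRT5, the main mitochondrial desuccinylase, and she has seen heavy succinylation of the prey in this same lysate. The bait was therefore offered the modified protein, and her preparation suits the question.

Question 3. How should she read the blot and continue?

Answer. She should read it in the usual way, expressing bound signal relative to input and comparing it with the tag-only lane. After repeating the experiment with independent cultures, she can report that SIRT5 captures the enzyme from lysate. Calling the enzyme a substrate requires a direct desuccinylation assay.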